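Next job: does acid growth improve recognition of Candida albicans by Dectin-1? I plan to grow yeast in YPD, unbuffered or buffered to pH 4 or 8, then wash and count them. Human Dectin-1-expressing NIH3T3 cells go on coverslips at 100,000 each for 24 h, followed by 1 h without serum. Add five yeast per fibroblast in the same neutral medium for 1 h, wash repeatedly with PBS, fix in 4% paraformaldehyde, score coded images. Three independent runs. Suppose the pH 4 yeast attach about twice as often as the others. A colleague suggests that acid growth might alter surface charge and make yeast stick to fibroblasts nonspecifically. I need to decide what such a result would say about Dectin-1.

Let's imagine we credited Dectin-1 wrongly, despite consistent runs and coded scoring. The unseen step would be attachment to something else on the fibroblast, since every coverslip carries the receptor.

Could charge do that? We wash all the yeast and assay them in the same neutral medium, so simple protonation differences disappear. Lasting wall changes could remain, but both surfaces are net negative, physiological salt screens electrostatic forces, and repeated washing removes weakly held cells. Altered adhesins are another possibility, but fibroblasts generally bind yeast-form cells poorly compared with their Dectin-1-expressing counterparts.

Now we size it up. If background were roughly a tenth to a fifth of baseline attachment, it would need to rise six- to elevenfold to double the total. Increased exposure of beta-glucan, the receptor's ligand, is a much simpler explanation, and it fits the way acid remodels the Candida wall.

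So we would read the result as about twofold greater attachment to Dectin-1-expressing cells, most likely through improved Dectin-1 recognition. Charge is an unlikely explanation. Before calling the increase receptor-dependent in print, we would add parental NIH3T3 cells or a Dectin-1 block, expecting most of the difference to disappear. Attachment alone would not establish stronger signalling.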